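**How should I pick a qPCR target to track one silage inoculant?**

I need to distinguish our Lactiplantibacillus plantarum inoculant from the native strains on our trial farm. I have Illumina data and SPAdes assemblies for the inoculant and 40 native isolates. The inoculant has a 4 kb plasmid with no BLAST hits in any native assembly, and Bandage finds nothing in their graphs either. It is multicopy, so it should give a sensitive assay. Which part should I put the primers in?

**Accepted answer**

Before choosing primers, look for that plasmid in the reads of all 40 natives. Your assay's specificity depends on their lacking it, and SPAdes can omit an entire plasmid even from a deeply sequenced carrier. Bandage displays the already simplified graph, so it can't give you an independent check. One overlooked carrier would mean counting native bacteria as inoculant.

For each native, append the plasmid to its assembly and map its trimmed reads to that file, so shared regions show up as ambiguous. Work out breadth (plasmid bases covered / plasmid length) and relative depth (median plasmid depth / median chromosome depth). Use your inoculant and a known negative to set cutoffs.

If any native shows nearly full breadth at carrier-like depth, choose another target. Running plasmidSPAdes may recover its copy, although it misses plasmids with chromosome-like coverage. Check trace signals by PCR on the extract you sequenced.

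If all 40 have good depth and no plasmid-specific coverage, put your primers in a region outside mobile elements. Then test them on uninoculated silage, because your isolates only sample the farm's population.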